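When a signal takes more to produce than the activity you care about, some of your negatives will be false.

Take phages, the viruses of bacteria. We recognise a host by plaques, clear holes in a bacterial lawn. But a plaque takes round after round of spread through agar. A phage can fail at that and still multiply, as counting its progeny in broth reveals.

Or take a vaccine vector that is measured by the damage it does to cultured cells. Some cell lines become infected while barely changing in appearance, so the count comes out low. In both cases we want to know about infection, and we insist on a visible spectacle as well.

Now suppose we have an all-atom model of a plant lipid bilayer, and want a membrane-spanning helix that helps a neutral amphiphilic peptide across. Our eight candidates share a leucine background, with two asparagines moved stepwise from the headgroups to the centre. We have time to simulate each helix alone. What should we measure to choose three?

Many of you will say water penetration, or thinning. But that is our plaque, our damaged cell layer. We want a lower barrier, and we'd be insisting on a wet dent as well. Any helix that works without one would be marked too low.

The analogy can't tell you which helices those are. Coarse-grained simulations can: water entry peaks with residues at intermediate depth, while central residues ease crossing by depleting lipid tails and stay dry. Other labs' findings vary, so for our model this is a suspicion to test.

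Run replicas of at least a microsecond, including polyleucine. Count water, but also count tail carbons, starting within 2.0 nanometres of the helix sideways and 0.5 of the midplane, and rechecking those coarse-grained cutoffs. Favour the greatest tail loss, then compare your three choices with the wettest design by calculating crossing free energies.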